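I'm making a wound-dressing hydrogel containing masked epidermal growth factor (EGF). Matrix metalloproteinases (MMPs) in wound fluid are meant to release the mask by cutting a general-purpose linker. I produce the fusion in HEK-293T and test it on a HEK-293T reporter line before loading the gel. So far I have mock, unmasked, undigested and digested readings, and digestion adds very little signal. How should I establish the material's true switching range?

Readings like yours reflect every protease the fusion meets, first in the production flask, then in your digest, and finally on the reporter cells. HEK-293T expresses MMP-2 and -11 plus membrane-anchored MMP-15, -16 and -17. Your undigested sample may therefore be almost fully activated. Marimastat only partly suppresses such activation, so a clean baseline calls for deleting all five genes in both producer and reporter.

Begin by replacing the linker with one of identical length for 3C protease, which these cells do not make. If that fusion is also active untreated, the mask needs work. If it is quiet, host cleavage is the likely explanation.

Next, acquire the knockout or allow several weeks or more to build it. Deliver Cas9 and three guides per gene by electroporation, sort single cells, and sequence all five loci in every candidate. Check that unmasked EGF output equals the parent's, and put your reporter into this background too. Should you choose a different host, select targets by RT-qPCR across the entire MMP family.

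For production, transfect at roughly 70% confluence, exchange into Opti-MEM at 24 hours, and harvest at 48 hours. As a stopgap, titrate marimastat from transfection, take the lowest nontoxic dose where background levels off, and remove it immediately before a brief digest. Do not count on GM6001 to close the remaining gap.

Finally, adjust signals for expression and calculate leak as (undigested − mock)/(unmasked − mock). Success means leak like the 3C fusion's and digested activity near that of unmasked EGF. Tag the mask and blot undigested material for a lower EGF band that has lost the tag.

This approach has little direct support for soluble proteins, and labs disagree, so let those controls decide. Fewer deletions might suffice, and none are needed if your measured leak is tolerable.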